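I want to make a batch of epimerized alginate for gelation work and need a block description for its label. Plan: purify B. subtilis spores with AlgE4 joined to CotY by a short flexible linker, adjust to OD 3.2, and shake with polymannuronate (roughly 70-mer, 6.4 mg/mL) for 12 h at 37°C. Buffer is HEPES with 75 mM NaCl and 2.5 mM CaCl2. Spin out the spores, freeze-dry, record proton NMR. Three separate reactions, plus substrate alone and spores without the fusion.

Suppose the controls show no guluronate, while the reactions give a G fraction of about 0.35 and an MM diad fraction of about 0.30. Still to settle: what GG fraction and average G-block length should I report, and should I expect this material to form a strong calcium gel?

Each monomer fraction is the sum of its diads. With F(G) = 0.35, F(M) is 0.65, so F(MG) = F(GM) = 0.65 − 0.30 = 0.35. That leaves F(GG) = 0.35 − 0.35 = 0. Chain ends in a 70-mer shift this by only about 0.01, too little to hide substantial G-blocks. The result fits AlgE4, which epimerizes alternate residues. Strong calcium gels need runs of consecutive G, and alternating sequences associate only weakly, especially in chains this short.

Label the batch as alternating MG blocks with residual M blocks, with F(GG) approximately zero and an average G-block length of about 1, meaning isolated G residues. It will not form a strong calcium gel.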